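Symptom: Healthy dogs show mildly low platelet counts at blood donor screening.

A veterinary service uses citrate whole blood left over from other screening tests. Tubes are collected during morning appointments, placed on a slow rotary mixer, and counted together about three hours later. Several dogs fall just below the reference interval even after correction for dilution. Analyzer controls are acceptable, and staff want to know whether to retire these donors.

Likely cause: Platelets may be clumping on the mixer. In human citrate blood, three hours of gentle rotation roughly doubles the loss to about 30%, so allowing 10–20% leaves normal counts looking low. Dilution correction and fluorescence counting cannot undo this.

Action: Redraw into EDTA and count promptly, with a smear, before retiring any dog. Human EDTA counts barely change on a mixer. Switching to magnesium sulfate alone is unlikely to help, because it is stable upright but loses about as much as citrate when rotated. Stand tubes in a rack, inverting only at collection and just before analysis, and count citrate immediately.

Check: Dividing a dilution-corrected result by 0.70 shows whether handling could plausibly explain it, but this human figure is not a validated canine correction. Count paired rotated and still tubes in duplicate at baseline, 15 minutes, and hourly to three hours. Calculate 100 × (later − baseline) / baseline for each. Accept only observed holding times whose confidence interval for the typical change lies within your allowable bias, such as ±4.5%.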